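What else has to go right before a test can say yes?

To prove a mycobacterial gene dispensable by deleting it, you must recover the mutant. A mutant capable of nearly normal growth can still elude recovery, possibly because it competes poorly or fails during selection.

To register in an endotoxin reporter test, a contaminant must trigger one particular receptor. Protein from endotoxin-free bacteria can test clean yet stimulate immune cells, probably through lipoproteins sensed elsewhere. Each test loses real positives through an additional demand.

**Exercise**

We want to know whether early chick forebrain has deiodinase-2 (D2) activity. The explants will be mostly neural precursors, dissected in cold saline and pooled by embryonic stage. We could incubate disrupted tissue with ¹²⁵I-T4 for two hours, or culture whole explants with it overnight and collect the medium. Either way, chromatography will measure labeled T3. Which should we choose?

**Solution**

The overnight method additionally demands that intact T3 leave the cells, much as the mutant must survive selection or the contaminant fit the receptor. Day-20 cerebral organoids can fail this demand despite active D2, possibly by retaining T3. Chick precursors might also appear falsely negative, which running both methods on one divided pool would test.

Choose sonicated tissue. Disruption won't remove any deiodinase-3, which destroys T3, so supply 10 nM unlabeled T3 as a competitor. Begin with 50–100 µg protein, 20 mM dithiothreitol and 1–2 nM T4 plus tracer at 37°C. Include blanks, and extract each complete reaction with two volumes of cold methanol.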